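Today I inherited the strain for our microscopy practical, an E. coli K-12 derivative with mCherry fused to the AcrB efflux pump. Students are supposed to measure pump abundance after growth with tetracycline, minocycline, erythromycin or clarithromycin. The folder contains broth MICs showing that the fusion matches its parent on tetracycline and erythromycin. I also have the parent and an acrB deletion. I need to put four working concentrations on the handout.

The cost of a tag belongs to a particular protein and drug together, and even close analogues can differ. That leaves me knowing nothing firm about minocycline or clarithromycin. They may be fine, but only testing will tell me.

I'll plate all three strains against all four antibiotics on the same day. If wells run short, I'll trim each strain's range and keep every drug. For the fusion, I'll centre the twofold series near a quarter of the parental MIC and extend it to at least a thirty-second. Any single-step shift needs repeating.

What would make me reject it? Parent over fusion gives me the loss, but fusion over deletion tells me whether the pump still protects. Since the class only follows abundance, I can live with some loss. An MIC near the deletion's would mean a new construct.

The handout concentrations must come from the fusion's MICs, or students could be photographing arrested cells. I'll try a dose series per drug with growth curves and blots. Any mutants built from the fusion will be scored against it.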